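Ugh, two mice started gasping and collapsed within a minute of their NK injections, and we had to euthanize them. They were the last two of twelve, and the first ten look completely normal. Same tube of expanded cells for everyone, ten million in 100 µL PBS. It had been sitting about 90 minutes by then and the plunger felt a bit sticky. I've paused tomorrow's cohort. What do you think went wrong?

I'm sorry, that's a horrible thing to see. This was almost certainly pulmonary embolism from clumped cells. At 100 million per mL in plain PBS for 90 minutes, cells settle and dying ones release sticky DNA, so the last doses were probably dense and aggregated. Air drawn from a nearly empty tube is possible, but explains the plunger less well.

If any suspension remains, check it for clumps and viability. Lung histology can confirm the cause if you have the carcasses.

For the next cohort, put the ten million cells in 200 µL, if your volume limit allows, using calcium- and magnesium-free PBS with 0.5% human albumin. Prepare enough for three or four mice at a time, keep it cold and use it within 20 to 30 minutes. Filter through 40 µm mesh just before loading, recount, and mix gently before each draw. Clear bubbles and inject over 20 to 30 seconds with a 27G needle, stopping at any resistance. If the harvest is stringy, treat it with DNase I at 100 µg/mL for 15 minutes and wash. If clumping persists, split the dose across two days.

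The first ten should be fine, but check their breathing and weight today and tomorrow. Report the losses to your vet, and restart once a mock preparation stays clump-free for your planned holding time.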